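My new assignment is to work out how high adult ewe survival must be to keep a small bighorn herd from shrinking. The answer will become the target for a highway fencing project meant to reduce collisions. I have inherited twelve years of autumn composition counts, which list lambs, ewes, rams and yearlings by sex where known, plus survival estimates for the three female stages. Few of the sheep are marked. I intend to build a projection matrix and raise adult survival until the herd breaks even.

My target depends on recruitment, since every lamb I leave out must be offset by higher survival. Lambs per recorded ewe, applied to adults, would probably leave some out. Observers often log yearlings of either sex as ewes, and the yearling columns cannot tell me how many they mislabeled in any given year. I could end up demanding more than any fence can deliver.

First, I'll compare female yearlings with half the preceding autumn's lambs multiplied by lamb survival, wherever coverage was comparable. Frequent zeros or deficits would point to mistaken ages, though only indirectly. Matching male and female totals would not reassure me, because both can be undercounted.

Second, I'll calculate an annual R by dividing lambs by the combined total of ewes and all yearlings, including unsexed ones. That total stays put however those animals were labeled.

Third, I need the same total inside the model, or pooling will just dilute recruitment further. Female lambs become 0.5 × R × (A + 2Y), where A and Y are the adult and yearling females present alongside those lambs. Yearlings contribute no births, but I count them twice to cover both sexes in the denominator.

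Fourth, I'll write the rows, using SL, SY and SA for annual lamb, yearling and adult survival. They are [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], then [SL, 0, 0], then [0, SY, SA]. R comes from the autumn I am projecting into. By then the lambs are yearlings, which is why their column carries the 2.

Fifth, I'll try a toy herd of 70 ewes, seven yearlings of each sex and 28 lambs. R is one third, so the formula must return 14 female lambs. Using only adults would give fewer than 12.

Finally, I'll vary SA in both places where it appears until the dominant eigenvalue reaches one, repeating this across plausible values of R.

My report should note that unseen lambs would still inflate the target. I am also assuming that surveys meet equal numbers of each yearling sex. Should independent records disagree, my multiplier becomes one plus yearling males per yearling female.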